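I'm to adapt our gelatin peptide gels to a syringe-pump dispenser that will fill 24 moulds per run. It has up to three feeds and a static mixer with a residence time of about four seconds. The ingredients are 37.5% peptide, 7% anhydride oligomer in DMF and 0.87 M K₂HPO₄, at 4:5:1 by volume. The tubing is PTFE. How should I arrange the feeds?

One feed per stock looks natural, but then a concentrate would first meet the polymer at the very place where curing begins. If that meeting produces a solid, it needs time to dissolve, and meanwhile the reaction is fastening everything where it lies.

I know that in a tube this phosphate stock precipitates the peptide, probably by salting out, and that a brief vortex with oligomer present leaves weak, uneven gels. A static mixer might do better, but I doubt that four seconds is enough. I could end up with soft castings and go hunting for a pump calibration error. Bringing phosphate in downstream would still put the precipitate into a reacting stream.

Since the solid disappears after at least 30 s of thorough mixing, I'll do that part off the instrument. I'll mix 4 mL of peptide with 1 mL of phosphate until completely clear, allowing longer at this volume, and check that it stays clear for the length of a run. That premix goes into one syringe and the oligomer into another, at equal flow rates. To test the mixer itself, I'll compare swollen storage moduli with hand-cast discs, which should match. For those I'll take the same clear premix, add an equal volume of oligomer last and vortex for 5 s.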